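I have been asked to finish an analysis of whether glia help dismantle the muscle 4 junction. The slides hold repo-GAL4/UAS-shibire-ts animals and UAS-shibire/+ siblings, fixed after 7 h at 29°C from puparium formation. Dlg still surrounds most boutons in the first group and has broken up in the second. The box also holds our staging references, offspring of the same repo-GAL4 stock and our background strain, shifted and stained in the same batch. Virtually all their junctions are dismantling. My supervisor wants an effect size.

Those staging references carry one copy of the driver and no shibire, and they dismantle on schedule. That settles my main question about the comparison.

UAS-only siblings mislead when the driver stock arrests junctions by itself. Some repo-GAL4 stocks can stall half or more under these conditions, and all of that would be credited to shibire. Ours has been through the same incubator and staining with essentially no arrest, so I have nothing extra to subtract and no reason to backcross.

I will go ahead with the sibling comparison. In segment A3, I will count a junction as postsynaptically arrested if Dlg continuously surrounds its boutons without filopodia. I will subtract the sibling proportion from the experimental proportion and bootstrap by animal, since junctions from one prepupa are not independent. Presynaptic scores will go in a separate table.

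After the usual look at developmental landmarks, I can report the difference as the effect of expressing shibire in glia. Whether those glia engulf anything remains a separate question.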